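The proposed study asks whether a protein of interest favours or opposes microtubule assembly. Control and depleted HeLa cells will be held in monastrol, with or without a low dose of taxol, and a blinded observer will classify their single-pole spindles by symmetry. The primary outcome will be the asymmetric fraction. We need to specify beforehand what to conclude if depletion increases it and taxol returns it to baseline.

Taxol rescue is the only basis for direction in this design, and it cannot supply one. HeLa cells depleted of DRG1, a promoter of assembly, show the very rescue commonly attributed to losing an inhibitor. Our prespecified conclusion is therefore participation in spindle dynamics. Given inconsistent results between laboratories, a secondary analysis will compare mitotic EB3 comet speeds with and without depletion, accepting accelerated growth only if depleted comets are faster. Classification as favouring or opposing assembly will rest on matching answers from tubulin biochemistry and cellular regrowth.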